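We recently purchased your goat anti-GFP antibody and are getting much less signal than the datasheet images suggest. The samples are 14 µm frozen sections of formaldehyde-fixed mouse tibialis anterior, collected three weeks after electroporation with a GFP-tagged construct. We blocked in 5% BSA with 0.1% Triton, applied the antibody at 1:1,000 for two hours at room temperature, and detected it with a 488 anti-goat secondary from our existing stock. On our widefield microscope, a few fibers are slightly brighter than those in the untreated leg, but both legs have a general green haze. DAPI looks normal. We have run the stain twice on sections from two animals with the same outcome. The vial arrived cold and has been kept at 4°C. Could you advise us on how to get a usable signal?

The likeliest problem is weak specific staining hidden by muscle autofluorescence, which is strong in the green channel after formaldehyde fixation. We suggest these steps:

1. Switch to a fresh, cross-adsorbed donkey anti-goat 647 at 1:500 for one hour. This avoids most autofluorescence and rules out an aging secondary.

2. Incubate the primary overnight at 4°C, comparing 1:250, 1:500 and 1:1,000, with 0.3% Triton.

3. Replace BSA with 5% normal donkey serum, because anti-goat secondaries can bind bovine IgG in BSA. Avoid goat serum and milk.

4. Include unstained and secondary-only sections, plus the untreated leg, at identical exposures. Haze without antibodies is autofluorescence, while extra haze with secondary alone implicates the secondary or block. If you must stay in green, try 0.1% Sudan Black B in 70% ethanol for ten minutes after staining.

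5. Stain a known positive, such as GFP-transfected cells. If it works but the muscle stays faint, expression is probably low or patchy. Sample several levels around the injection site, then try a GFP western blot or collection at one week. If fixation exceeded overnight, try citrate retrieval at pH 6 too.

Your shipping and storage conditions sound fine. Should the positive control also fail with fresh secondary, please send us the lot number and images so we can investigate the vial.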